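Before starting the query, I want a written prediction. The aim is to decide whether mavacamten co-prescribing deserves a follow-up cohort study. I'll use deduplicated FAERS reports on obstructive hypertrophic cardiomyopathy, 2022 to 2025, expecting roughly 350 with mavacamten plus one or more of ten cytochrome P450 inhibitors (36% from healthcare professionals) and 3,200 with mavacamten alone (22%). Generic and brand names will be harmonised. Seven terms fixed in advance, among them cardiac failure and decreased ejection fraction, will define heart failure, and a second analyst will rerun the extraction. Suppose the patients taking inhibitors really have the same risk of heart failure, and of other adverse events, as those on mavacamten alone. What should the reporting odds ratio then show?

The reporting odds ratio compares heart failure with other reported events in each group, so equal risks give a value of 1 provided reporting favours heart failure equally in both.

Your reporter mix could disturb that, since professionals may record both co-medications and heart failure more readily. However, the gap is only 14 percentage points. If their reports mention heart failure twice as often, the ratio of proportions is 1.36/1.22, or about 1.11. At three times as often, it is about 1.19, with the odds ratio slightly higher. Even if only professionals reported heart failure, the ratio of proportions would reach just 1.64. Reporter mix can therefore nudge the estimate, but is unlikely to create a convincing signal.

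The labelled interaction could also prompt extra echocardiograms or selective reporting of heart failure in inhibitor users. To double the ratio, it would need to roughly double the capture of heart failure relative to other events. That seems unlikely where the US safety programme requires echocardiograms and interaction screening for everyone on mavacamten, although some inflation is possible. Reports filed solely to flag an interaction would pull the other way by enlarging the non-case count.

My written prediction would be a reporting odds ratio near 1, plausibly 1.1 to 1.2, with a confidence interval that includes 1. If, for illustration, 10% of reports involve heart failure, you would have about 35 and 320 cases, and an estimate of 1.1 would carry a 95% interval of roughly 0.8 to 1.6. Run the query as planned, adding an estimate stratified by reporter type. A value around 2 or higher that survives stratification would be hard to reconcile with your supposition and would support the cohort study, while a value near 1 would not exclude a modest real risk.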